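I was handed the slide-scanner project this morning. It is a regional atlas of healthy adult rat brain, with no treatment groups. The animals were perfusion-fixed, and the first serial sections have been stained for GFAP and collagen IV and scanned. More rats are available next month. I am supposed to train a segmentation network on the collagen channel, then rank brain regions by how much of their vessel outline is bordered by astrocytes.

My network would inherit the stain's omissions. Even in healthy rats, heavily GFAP-wrapped vessels often lack collagen IV signal, so well-covered regions could rank falsely low. I need an independent vessel label in next month's animals. I'll try a cold-perfused fluorescent dextran–acrylamide cast, since in mice lectin can miss vessels and gelatin can reduce GFAP staining. The evidence is thin, so I'll verify continuity through dense GFAP and compare GFAP with conventionally fixed sections. Then I'll train on the cast alone and divide GFAP-bordered outline by total outline.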